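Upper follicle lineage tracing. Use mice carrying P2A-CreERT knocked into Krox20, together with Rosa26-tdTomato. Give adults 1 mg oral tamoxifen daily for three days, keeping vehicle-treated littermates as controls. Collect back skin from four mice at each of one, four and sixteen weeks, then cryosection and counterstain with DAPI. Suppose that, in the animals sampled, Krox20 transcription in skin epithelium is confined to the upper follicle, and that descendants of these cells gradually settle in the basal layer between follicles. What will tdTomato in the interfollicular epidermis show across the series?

The interfollicular epidermis should start with few or no tdTomato-positive cells at one week, when label is concentrated in the upper follicles. By four weeks, red basal cells should appear near follicle openings, and by sixteen weeks they should form larger, more numerous patches, with labelled suprabasal progeny above them. Vehicle controls should stay essentially unlabelled.

Weak CreERT expression in resident epidermal cells could undo that reading, because directly labelled cells might expand into patches without anything leaving a follicle. That would require the Krox20 locus to be active between follicles while tamoxifen was present. Here, however, CreERT is translated from the Krox20 transcript through P2A, and epithelial transcription in these animals is confined to the upper follicle. Resident interfollicular cells therefore have no source of recombinase. Tamoxifen also clears long before the last collection, so late gains reflect inherited label.

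The straightforward reading holds. Interfollicular tdTomato will increase across the series, marking upper follicle descendants that have moved out and settled in the basal layer.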